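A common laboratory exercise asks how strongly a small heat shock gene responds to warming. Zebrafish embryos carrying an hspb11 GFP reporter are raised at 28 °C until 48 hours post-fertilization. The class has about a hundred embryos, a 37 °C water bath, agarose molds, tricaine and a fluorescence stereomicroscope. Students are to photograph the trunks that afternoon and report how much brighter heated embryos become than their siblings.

Leave the embryos unanesthetized while they are warm. Mild heat appears to induce this reporter by provoking muscle hyperactivity, so routine tricaine during the heating hour alone can erase the response. Anesthetizing early to arrange the embryos neatly gives a false negative.

Divide them into four groups of about 25: heated and unheated, each with and without 640 μM tricaine for that hour. Heat at 37 °C, checking that the unanesthetized embryos move more. Rinse all groups and return them to 28 °C. After 4–5 hours, immobilize them and measure trunk fluorescence in the same orientation.

Within each anesthetic condition, divide the heated mean by the unheated mean. The ratio without tricaine answers the exercise and should exceed one. The ratio with tricaine tests dependence on activity and should lie near one.

The evidence for this explanation is limited to one line, anesthetic and heating regimen. Other effects of tricaine remain possible, so a firm claim about mechanism requires paralysis by an independent means.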